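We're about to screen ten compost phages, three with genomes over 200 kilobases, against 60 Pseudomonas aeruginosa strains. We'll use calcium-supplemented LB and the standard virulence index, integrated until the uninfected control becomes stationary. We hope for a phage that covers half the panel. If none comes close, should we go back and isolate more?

First ask whether your negatives will have had time to become positives. A test that closes once the fast cases are done gives the same score to "later" and "never". Enzymologists meet this when a folding helper delays the assembly of an enzyme's subunits: the opening rate suggests little recovery, although substantial activity follows.

Your index is that opening rate. A phage that acts late would score near zero on strains it can suppress, and you could go hunting for breadth that is already in your fridge.

Some phages lyse cultures only after the control reaches stationary phase. Certain Pseudomonas jumbo phages do, although your three large ones need not. Before isolating more, score the whole panel over 0–24 hours, and collect readings every 15 minutes for that long from the outset. Count infected-to-control area ratios below 0.8, provided your controls are tighter than that. Rank breadth on those counts, and report separately how long each cumulative ratio takes to cross the threshold.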